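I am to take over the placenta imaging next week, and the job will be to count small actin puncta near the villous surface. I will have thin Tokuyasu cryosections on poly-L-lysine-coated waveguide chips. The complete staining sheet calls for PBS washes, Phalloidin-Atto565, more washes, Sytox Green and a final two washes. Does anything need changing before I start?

Counting puncta on these chips makes me think of the dense bright spots that can appear on the surface when phalloidin is combined with a CellMask membrane dye. Those could pass for actin, and with both stains on the sheet I would take the membrane dye out. But this sheet has only phalloidin and a nuclear stain. Phalloidin without the membrane dye does not give those spots, and it can be paired cleanly with nuclear labels. I will follow the sheet as written and count the puncta in the usual way.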